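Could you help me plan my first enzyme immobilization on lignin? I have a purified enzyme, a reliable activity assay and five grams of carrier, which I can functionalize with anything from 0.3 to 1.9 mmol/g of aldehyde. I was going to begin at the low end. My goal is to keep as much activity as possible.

Begin near 1.5 mmol/g instead. Sparse groups can sharply lower activity on lignin, probably because its uncovered hydrophobic surface damages enzymes more than extra linkages do. The evidence is slim, so run a low-density sample too, matching protein load and time. Compare activity per gram of washed solid, because both may bind nearly everything.

Also reduce some carrier with sodium borohydride before offering enzyme. If it still takes up plenty, the backbone is adsorbing protein. In that case, if activity is poor, apply a hydrophilic coating such as polyethyleneimine.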